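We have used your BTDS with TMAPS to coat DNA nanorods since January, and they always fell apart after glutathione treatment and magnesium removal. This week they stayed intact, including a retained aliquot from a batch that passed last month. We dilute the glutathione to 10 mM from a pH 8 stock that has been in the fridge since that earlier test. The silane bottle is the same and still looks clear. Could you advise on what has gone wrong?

Your glutathione stock has most likely oxidised. At pH 8, air converts it to the inactive disulfide, even in the fridge. The retained aliquot failing too points away from the BTDS.

Dissolve reduced glutathione powder on the day, adjust to pH 7.5 to 8, and repeat at 10 mM on both batches, with the old stock alongside. Ellman's reagent will confirm lost thiol in minutes, if you have it.

If fresh glutathione also fails, check your magnesium removal on uncoated rods and try 50 mM DTT on coated ones. Should the shells resist that too, send us the results and lot number.

In future, make glutathione fresh or freeze single-use aliquots.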